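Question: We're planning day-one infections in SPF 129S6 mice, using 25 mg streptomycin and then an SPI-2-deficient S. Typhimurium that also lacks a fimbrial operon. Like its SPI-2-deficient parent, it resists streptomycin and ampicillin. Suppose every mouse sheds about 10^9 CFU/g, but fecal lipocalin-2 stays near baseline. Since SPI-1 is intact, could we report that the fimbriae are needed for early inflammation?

Best answer: The usual objection would be a failed inoculation, which those counts would exclude.

The weak point is the unmeasured expectation that the parent would cause disease under the same preparation. Clearing space in a resident community also selects which members stay, and an organism can flourish among them without provoking the host.

Your parent strain is a case in point. In streptomycin-treated SPF mice, SPI-2 mutants often produce very little inflammation at 24 hours despite working SPI-1. You could get exactly this result with the fimbriae present, and so publish a function they don't have.

Ampicillin pretreatment gives a more reliable baseline, with day-one lipocalin-2 on the order of a hundredfold higher. The direction holds in 129S6 as well as C57BL/6, though the evidence is limited and the trigger unexplained. Gavage 20 mg once, 24 hours before infection, and first establish that the parent drives lipocalin-2 well past 200 ng/g in your colony, with matching cecal histology. Then run both strains side by side under that regimen. A fimbrial mutant that colonizes equally but stays quiet while its parent inflames would support your claim.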